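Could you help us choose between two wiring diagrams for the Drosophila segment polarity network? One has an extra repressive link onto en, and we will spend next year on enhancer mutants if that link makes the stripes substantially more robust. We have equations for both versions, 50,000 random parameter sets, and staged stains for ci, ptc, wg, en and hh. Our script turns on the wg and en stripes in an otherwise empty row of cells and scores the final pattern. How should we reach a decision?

Fix the starting state before ranking the diagrams. Embryos express ci and ptc before en, but your empty cells let WG activate en before the repressor CN accumulates. This can cut success several-fold, and the extra link could win merely by suppressing that artifact.

1. For each diagram and each parameter set, isolate ci, CI, CN, ptc and PTC in one cell with EN and HH at zero.
2. Set the five derivatives to zero and use a root finder, trying several guesses to check uniqueness. Integration is unreliable because this subnetwork can oscillate.
3. Give the solution to every cell outside the en stripe, including wg cells. Leave these species at zero in en cells.
4. Seed the stripes as before, keeping hh at zero.
5. Score both diagrams from both starts, using the same parameter sets.

An advantage that survives equilibration supports making the mutants. One that appears only in empty cells probably reflects start-up behavior. Report all four fractions, since steady state only approximates the embryo and starting nearer the target makes success easier.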